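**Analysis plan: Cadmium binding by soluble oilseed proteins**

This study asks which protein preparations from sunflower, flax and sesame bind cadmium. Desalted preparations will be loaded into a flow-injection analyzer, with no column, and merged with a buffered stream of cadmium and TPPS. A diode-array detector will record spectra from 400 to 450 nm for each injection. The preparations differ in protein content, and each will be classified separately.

**Required condition.** Only injections measured with SDS will be classified. Without it, protein can bind liberated TPPS and displace its 414 nm band toward that of the complex at 432 nm, making a binder appear inactive.

**Reagent.** The merged stream will contain 0.1% SDS, 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0, with about 0.05 mg/mL protein. Detergent will be added after the complex forms.

**Acceptance checks.** Because support for these conditions is limited, we will verify pH, complex stability and dye recovery after mixing. Cadmium-free dye will be scanned with and without each preparation, in the presence and absence of SDS. The chosen SDS level must maintain a 414 nm maximum at peak protein load. EDTA injected together with each preparation must generate that peak, while 0.1 mg/mL lysozyme must not.

**Interpretation.** A 414 nm increase paired with a 432 nm decrease, relative to buffer injections, will count as qualitative evidence of binding. Slow, weak or SDS-sensitive binders may be overlooked. Positives and key negatives will undergo calorimetry without either additive.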